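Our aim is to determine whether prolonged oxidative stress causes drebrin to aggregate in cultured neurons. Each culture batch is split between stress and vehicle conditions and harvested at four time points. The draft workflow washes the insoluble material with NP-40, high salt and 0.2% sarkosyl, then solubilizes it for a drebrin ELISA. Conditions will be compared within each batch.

Drebrin normally binds F-actin, which can survive these washes. The ELISA signal could therefore fall through loss of functional drebrin even while aggregates increase. Our primary outcome will instead be drebrin in a harsher pellet, prepared with Triton, dense sucrose, salt with DNase, and 0.5% sarkosyl. Before comparing conditions, we will adjust the washes on pilot material until actin is undetectable and a known aggregate is still recovered. Both criteria must be met. A decline in the original pellet will be reported only as possible loss of cytoskeleton-bound drebrin.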